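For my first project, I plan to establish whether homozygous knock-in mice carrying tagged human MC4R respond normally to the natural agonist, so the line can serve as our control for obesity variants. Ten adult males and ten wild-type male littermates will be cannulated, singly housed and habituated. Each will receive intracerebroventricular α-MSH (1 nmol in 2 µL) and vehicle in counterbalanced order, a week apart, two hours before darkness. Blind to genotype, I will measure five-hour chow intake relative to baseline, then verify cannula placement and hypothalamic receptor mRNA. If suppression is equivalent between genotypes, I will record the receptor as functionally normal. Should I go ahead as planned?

What I will actually measure is chow disappearing over five hours, several steps downstream of MC4R. I need to know whether an impaired receptor could leave the same amount in the hopper as a normal one.

Injection stress could suppress feeding in both genotypes, but habituation and counterbalanced vehicle cover that. Placement checks catch missed injections, and a week is ample washout. α-MSH also activates MC3R, but acute melanocortin suppression of feeding depends mainly on MC4R, so MC3R is unlikely to conceal a dead receptor completely.

The groups could also match because neither responds. α-MSH is short-lived, and my first two hours fall in the light, when mice eat little. The vehicle comparison will reveal that failure, though, and equivalence would only count if wild types clearly suppress their intake.

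The harder case is strong, equal suppression. One nanomole in 2 µL is 500 µM, and dilution into roughly 40 µL of cerebrospinal fluid still gives over 10 µM, for a receptor that responds at nanomolar concentrations. I can only guess how much reaches the neurons, but the dose could well sit on the plateau of the feeding response. With spare receptors, a tag or species difference that reduced surface expression or potency severalfold could then leave suppression unchanged. Normal mRNA would not exclude this, because it says nothing about folding, trafficking or coupling. Such partial defects are just what I will be looking for in the obesity variants, so one hidden in my control would distort every later comparison.

The single dose leaves a real risk of certifying a weakened receptor as normal, so I will change the design to a counterbalanced dose-response in the same mice, using vehicle and provisionally 0.03, 0.1, 0.3 and 1 nmol. I will fix an equivalence margin beforehand and record the feeding response as normal in males only if the genotypes agree within it, including at doses that suppress wild-type intake only partially.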